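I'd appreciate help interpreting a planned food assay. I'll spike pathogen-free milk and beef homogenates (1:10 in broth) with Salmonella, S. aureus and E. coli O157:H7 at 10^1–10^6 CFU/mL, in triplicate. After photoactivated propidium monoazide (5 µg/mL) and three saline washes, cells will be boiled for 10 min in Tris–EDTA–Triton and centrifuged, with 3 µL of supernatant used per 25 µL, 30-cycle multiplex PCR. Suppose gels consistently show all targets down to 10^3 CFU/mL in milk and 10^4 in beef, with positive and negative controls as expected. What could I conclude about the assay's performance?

Your spike levels refer to homogenates, so the 1:10 dilution has to be included when expressing sensitivity in the original food. At 10^3 CFU/mL, a 3 µL aliquot represents only about three cells unless the pellet is concentrated, so report the starting and lysis volumes. The tenfold poorer result in beef is plausible from lower recovery, PCR inhibition or both, although tenfold steps only bracket the difference.

Propidium monoazide suppresses amplification from membrane-damaged cells, but spiking with live cultures does not test that function. A claim of live-cell selectivity would need killed cells run with and without the dye.

You could conclude that the assay detects all three organisms together, without enrichment, down to 10^3 CFU/mL of milk homogenate and 10^4 CFU/mL of beef homogenate. These are preliminary limits from triplicates, equivalent to about 10^4 CFU/mL of milk and 10^5 CFU/g of beef. The assay is therefore suitable for detecting heavy contamination, but it would need enrichment to demonstrate absence in a 25 g sample.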